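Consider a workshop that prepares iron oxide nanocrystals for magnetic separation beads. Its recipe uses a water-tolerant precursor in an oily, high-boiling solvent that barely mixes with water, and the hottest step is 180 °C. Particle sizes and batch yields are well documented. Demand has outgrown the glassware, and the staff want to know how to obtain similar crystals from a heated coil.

Two liquids with very different boiling points can share the work in such a reactor. The organic solvent remains liquid and holds the growing particles. Water, introduced as a carrier, turns to steam and seemingly drives the organic droplets forward. Without the carrier, solids tend to choke the tube. With enough pressure to stop it boiling, the clearing action may be lost.

The first trial should thus discharge at atmospheric pressure, through a firmly held outlet into a vented container behind a fume hood shield. Merge the feeds before heating, using 2 mL/min of reaction mixture and 1.5 mL/min of water. Reproduce each batch temperature in a 3 m coil of 1 mm bore fluoropolymer, and finish with an equal cooling length. Let yield decide whether the coils need extending.

Judge production from timed collections, using thermogravimetry to discount adsorbed material. Experience with this design is confined to ceria, so its success with iron oxide must be verified by diffraction and microscopy against a batch sample. Size deserves particular attention, because larger crystals can behave differently in a magnet.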